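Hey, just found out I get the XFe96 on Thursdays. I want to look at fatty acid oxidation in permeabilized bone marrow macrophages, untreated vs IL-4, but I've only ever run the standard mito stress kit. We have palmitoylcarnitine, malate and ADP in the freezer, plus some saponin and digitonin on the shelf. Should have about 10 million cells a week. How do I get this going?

Use your first Thursday to optimize cell number and digitonin in both groups. Seed 30,000, 50,000 and 80,000 cells per well on Tuesday, then add 20 ng/mL IL-4 to half on Wednesday and hydrate the cartridge. That takes about 5 million cells.

Make MAS buffer with 220 mM mannitol, 70 mM sucrose, 10 mM potassium phosphate, 5 mM magnesium chloride, 2 mM HEPES, 1 mM EGTA and 0.2% fatty acid-free BSA, at pH 7.2 with KOH. Wash once quickly, then add MAS containing 40 µM palmitoylcarnitine, 0.5 mM malate, 4 mM ADP and digitonin at 0, 10, 25 or 50 µg/mL.

Calibrate beforehand, load immediately and skip equilibration, since permeabilized cells fade within about an hour. Use 30 seconds mixing, 30 seconds waiting and 2 minutes measuring. After three cycles, inject your kit's oligomycin (2 µM final), then rotenone/antimycin A (1 µM).

Include wells with 10 mM succinate plus 2 µM rotenone, and choose the lowest digitonin dose giving a high, stable rate with ADP. If cells lift or rates collapse, try 1 nM XF PMP. Also run malate and ADP without palmitoylcarnitine, because the difference is your fatty acid oxidation signal. Comparing that with succinate helps separate a specific IL-4 effect from generally higher capacity.

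Palmitoylcarnitine bypasses CPT1, so to include that step, use 40 µM palmitoyl-CoA plus 0.5 mM carnitine.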